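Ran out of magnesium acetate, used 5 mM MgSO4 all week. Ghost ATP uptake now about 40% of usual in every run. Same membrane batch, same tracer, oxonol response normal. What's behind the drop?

The sulfate is the likeliest cause. The granule nucleotide carrier is not very selective among anions, and a few millimolar sulfate is enough to halve ATP uptake, probably by competition. That would cut uptake by a consistent fraction while leaving the membrane potential, and so your oxonol response, intact.

Less likely is a change in magnesium concentration, which shifts the balance of free ATP and MgATP. Check that 5 mM matches your old recipe, and look at the bottle: anhydrous MgSO4 weighed out as the heptahydrate gives about twice what you intended. If so, remake the stock.

You can settle it without waiting for an order. Dissolve magnesium hydroxide or oxide in slightly over two equivalents of acetic acid and adjust to assay pH, or borrow some magnesium gluconate. Then run these in triplicate at an early time point, each with your usual blank:

1. Use 5 mM magnesium acetate or gluconate as the reference, which should restore uptake.
2. Use 5 mM of your current MgSO4, which should give about 40% again.
3. Add 5 mM sodium sulfate to the reference. A similar drop identifies sulfate, whereas normal uptake points to the MgSO4 stock itself.

If even the reference stays low, the timing was probably a coincidence. Remake the cold ATP and medium, recheck the specific activity (including decay if it is 32P), and check tracer purity by TLC on PEI cellulose, since oxonol would not reveal a tracer problem.

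If MgCl2 is all you can find, it is a workable stopgap, but 5 mM brings 10 mM chloride. Uptake peaks near 5 mM chloride at 1 mM ATP (higher with more ATP) and falls beyond that even when oxonol looks healthy. Replace KCl with potassium acetate to keep total chloride at its usual level if you can, and recheck uptake itself.

Comparisons within this week's runs may still be useful qualitatively. Repeat anything needing absolute rates or kinetics rather than scaling it up, because competition shifts the apparent Km and no single correction factor will hold.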